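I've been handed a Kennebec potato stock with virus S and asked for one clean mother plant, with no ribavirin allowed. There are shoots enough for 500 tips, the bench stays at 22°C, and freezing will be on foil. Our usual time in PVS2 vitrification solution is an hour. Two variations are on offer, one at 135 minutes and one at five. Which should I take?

Both give up survival in the hope of a cure, from opposite sides of the optimum. But two treatments can do similar amounts of damage without killing the same cells, so heavy losses alone don't prove that anything is being selected.

The cells I need dead are the infected ones close to the meristem, which the ordinary exposure probably preserves. Five minutes sounds right, since less protection should let ice reach them. Yet with this virus it only lowers regrowth, to a quarter or so, and the shoots remain infected. I'd wait months for nothing. Prolonged chemical and osmotic stress may help freezing finish those cells off, though that is unproven.

I'll go long, then, far enough that only 3–5% of tips regrow. I mustn't compromise at 90 minutes or skip the nitrogen, since neither clears the virus. As the evidence is slender, I'll first bracket 135 minutes with 120 and 150, scoring organized shoots. Then I'll commit 300 tips to whichever leaves a few percent, run RT-qPCR at three months, and repeat it on negatives after three months in the greenhouse.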